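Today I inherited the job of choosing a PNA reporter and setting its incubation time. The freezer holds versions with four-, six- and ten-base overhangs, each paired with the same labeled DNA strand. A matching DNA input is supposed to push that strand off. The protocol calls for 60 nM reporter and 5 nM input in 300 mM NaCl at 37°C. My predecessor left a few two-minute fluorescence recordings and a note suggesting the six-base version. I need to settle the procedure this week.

These traces arise when the input binds the PNA toehold and then replaces the resident DNA pair by pair. Breaking strong PNA–DNA pairs is probably costly, and warmth weakens the initial binding. I therefore cannot borrow the all-DNA rule that six bases deliver about 10⁶ M⁻¹s⁻¹. Here the rate keeps climbing through ten bases, where it only approaches 10⁵ M⁻¹s⁻¹. Those short recordings probably caught just the beginning.

I will take the ten-base reporter. With R at 60 nM, t90 ≈ 2.3/(kR) puts 90% signal at about six minutes optimistically, or 21 minutes if k is 3 × 10⁴ M⁻¹s⁻¹. My first run will last an hour, with readings every 15 seconds and a separately annealed mixture to establish the endpoint.

Then I will fit F(t) = F₀ + A[1 − exp(−k_obs·t)], divide k_obs by R to obtain k, and check that 120 nM reporter doubles k_obs. The expected rates come from a narrow set of sequences, so my own fit will decide the incubation time.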